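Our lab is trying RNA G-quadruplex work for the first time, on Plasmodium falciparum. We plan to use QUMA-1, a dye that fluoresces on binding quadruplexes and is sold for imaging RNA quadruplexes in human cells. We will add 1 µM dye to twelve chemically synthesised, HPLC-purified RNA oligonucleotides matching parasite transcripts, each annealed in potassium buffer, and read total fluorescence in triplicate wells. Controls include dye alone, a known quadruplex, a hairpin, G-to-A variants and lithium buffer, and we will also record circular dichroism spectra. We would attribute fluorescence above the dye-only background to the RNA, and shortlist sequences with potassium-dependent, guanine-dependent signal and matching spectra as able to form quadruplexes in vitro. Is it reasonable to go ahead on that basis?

Each recorded value will be the total light from a well, less the dye-only background. For that to indicate a quadruplex, the extra light must come from dye bound to the intended RNA, and the binding must depend on a quadruplex fold.

The first link could fail in cells or extracts, where DNA, other RNAs and parasite pigment might contribute or absorb signal. Here each well holds only buffer, dye and a purified synthetic oligonucleotide, so there is no credible competing source. The dye being sold for human cells is also no obstacle, since it responds to RNA structure and has no means of sensing the species from which a sequence was copied.

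The second link could fail if the dye brightened on binding ordinary RNA, including the AU-rich stretches typical of this parasite. The hairpin and G-to-A variants test that directly. A G-to-A change might also disrupt an ordinary stem, but such a stem should fold similarly in lithium and potassium, so it would fail the cation criterion. Circular dichroism alone can confuse parallel quadruplexes with A-form helices, yet here it is read alongside both of those tests.

The dye might stabilise a marginal fold, and some quadruplexes might assemble from several strands. Neither possibility defeats a claim that a sequence is able to form a quadruplex in vitro, and the spectra supply evidence that does not depend on dye fluorescence. Brightness may vary with loops and binding affinity, but the plan does not rank stability by brightness. A very stable quadruplex that persists in lithium could be missed, which would shorten the shortlist without making its members wrong. The known quadruplex will reveal a general assay failure.

None of these routes is likely to produce a false candidate that meets all the criteria together, and the proposed conclusion makes no claim about folding inside the parasite. Confidence in the design is therefore high. It is reasonable to attribute the signal above background to the RNA and to go ahead as planned, with nothing added.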